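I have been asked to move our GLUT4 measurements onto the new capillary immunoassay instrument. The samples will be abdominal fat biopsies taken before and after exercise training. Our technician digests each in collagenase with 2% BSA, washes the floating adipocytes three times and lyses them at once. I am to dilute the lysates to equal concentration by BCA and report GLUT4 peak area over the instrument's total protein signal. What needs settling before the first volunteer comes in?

That 2% BSA catches my eye, since just 5 µL carries 100 µg of protein into a protein-poor sample. Washing won't reliably clear it. BCA and the capillary's total protein assay will both count it, depressing my ratio, and antibody sticking to albumin could give a false peak near GLUT4.

Our cells go straight to lysis, so I'll have BSA dropped from every buffer, digestion included. Yield seems unaffected, but the evidence is thin. I'll split a practice biopsy, isolate with and without BSA, compare yields and probe for BSA.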